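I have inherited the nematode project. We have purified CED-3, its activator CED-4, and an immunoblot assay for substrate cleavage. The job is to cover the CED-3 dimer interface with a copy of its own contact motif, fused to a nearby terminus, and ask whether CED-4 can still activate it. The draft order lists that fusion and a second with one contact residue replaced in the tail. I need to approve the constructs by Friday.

What would I conclude if both fusions were dead? I would be tempted to blame the extension, yet both tails might simply be binding. A substitution hits a symmetric dimer twice, but it hits the tail contact only once, and the tether keeps the weakened motif close.

The uncapped fraction is 1/(1 + C/K), with C the effective tail concentration and K its untethered dissociation constant. Supposing C is 10 mM, even a feeble K of 1 mM leaves about nine sites in ten covered. I cannot count on CED-4 to clear them, since promoting partner binding could promote tail binding too.

I will therefore order a scramble with the same residues and linker, and with the key contacts out of register. I will assay it beside native-tail and unfused CED-3 at equal concentrations, with CED-4, in our final buffer. Specificity requires inhibition by the native tail and normal activity with the scramble. If the scramble inhibits, I will try another and the linker alone. This reasoning has little testing behind it, so those lanes must decide.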